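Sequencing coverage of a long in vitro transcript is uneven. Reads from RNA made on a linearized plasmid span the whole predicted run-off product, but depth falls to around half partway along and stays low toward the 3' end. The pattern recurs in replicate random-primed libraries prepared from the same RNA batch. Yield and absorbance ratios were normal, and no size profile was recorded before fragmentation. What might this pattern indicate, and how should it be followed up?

The likeliest explanation is that roughly half the molecules end near the drop. Such a mixture gives normal yield and absorbance, and replicate libraries from one batch would all inherit it.

Run the unfragmented RNA on a denaturing gel or capillary system, with the linearized template on a separate gel. Together these distinguish the main causes:

- Premature termination gives a shorter RNA matching the drop position, from intact template. Look there for a hairpin followed by a U run, or a class II T7 terminator. Transcribing at 30°C with ample NTPs may help, but recoding or removing the site is more reliable. If the transcript includes backbone, check whether the drop maps within a pUC-type replication origin, where T7 can stop even if a motif search finds nothing. If so, end the template before the origin, getting any extra length you need from insert DNA.
- A partly cut or rearranged template gives extra DNA bands. Check the plasmid by sequencing, then redigest with less enzyme for less time, or use a fresh clone.
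- Site-specific RNA cleavage gives two fragments and could lower coverage if the downstream one is poorly recovered. Remake the RNA and avoid heating it with magnesium.
- Library or mapping bias is likely if the RNA is all full length. Check GC content, repeats and mapping filters, and try hotter reverse transcription.

A pileup of fragment ends at the step supports a real terminus, which adapter-ligation 3' RACE can pinpoint. Until the batch is sized, don't treat its concentration as full-length RNA. If the sequence cannot change, size purify the long product.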